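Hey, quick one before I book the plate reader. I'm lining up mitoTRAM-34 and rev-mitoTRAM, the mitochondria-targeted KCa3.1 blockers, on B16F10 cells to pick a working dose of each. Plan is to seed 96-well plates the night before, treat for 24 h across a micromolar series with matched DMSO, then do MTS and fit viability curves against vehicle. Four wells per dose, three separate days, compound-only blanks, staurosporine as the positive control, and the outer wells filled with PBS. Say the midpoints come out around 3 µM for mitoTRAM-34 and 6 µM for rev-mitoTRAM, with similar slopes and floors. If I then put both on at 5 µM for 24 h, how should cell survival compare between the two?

Let's walk through what touches the cells. DMSO is matched, PBS limits evaporation, and the blanks cover direct colour or dye reduction by the compounds. Plastic and serum can soak up these lipophilic cations, but that loss is already built into our midpoints if we keep the plates, medium and cell density the same.

The compounds also depolarise mitochondria, so could living cells simply make less formazan? They could, but MTS reports cellular NAD(P)H through an electron coupler, and glycolysis supplies much of that. To reverse our ranking, mitoTRAM-34 would have to suppress metabolism without killing far more than its close relative does. With a shared target and similar slopes and floors, that is unlikely. After 24 hours, sustained mitochondrial damage probably means real cell loss, although slower growth can contribute.

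At 5 µM we are above one midpoint and just below the other, so we expect lower survival with mitoTRAM-34. Assuming Hill slopes of 1 to 2 and floors near zero, rough estimates are 25–40% of vehicle for mitoTRAM-34 and 55–60% for rev-mitoTRAM. Higher floors would raise both without changing the order. Go ahead and book the reader.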